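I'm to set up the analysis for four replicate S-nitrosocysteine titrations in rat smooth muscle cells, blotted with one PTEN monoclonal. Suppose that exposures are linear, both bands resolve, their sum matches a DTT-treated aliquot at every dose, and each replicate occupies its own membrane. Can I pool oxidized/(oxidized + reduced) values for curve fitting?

One detector is totalling different forms, and any that it misses will bias the total. Detergent agarose gels mislead that way by displaying only the protein assemblies that withstand detergent. With PTEN, S-nitrosocysteine can weaken antibody detection, probably by covering the epitope, so that the ratio underestimates oxidation and reduced-band loss must replace it.

But then the summed bands would fall short of the DTT lane. Here they match throughout, so this antibody is accounting for the oxidized protein.

The ordinary ratio stands. I'll calculate it within each lane, which also cancels brightness differences between membranes, and fit the dose curve with the four titrations as independent replicates.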